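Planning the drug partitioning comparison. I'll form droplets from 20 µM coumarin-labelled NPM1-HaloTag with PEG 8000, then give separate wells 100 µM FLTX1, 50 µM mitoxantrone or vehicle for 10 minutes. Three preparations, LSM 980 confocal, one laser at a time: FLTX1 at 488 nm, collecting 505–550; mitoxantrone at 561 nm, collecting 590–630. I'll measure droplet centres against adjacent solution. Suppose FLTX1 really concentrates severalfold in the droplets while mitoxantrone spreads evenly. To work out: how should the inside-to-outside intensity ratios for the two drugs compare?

FLTX1 should give an inside-to-outside ratio well above 1, roughly severalfold, while mitoxantrone should give about 1 wherever its signal is measurable.

Could the coumarin on the concentrated NPM1 make droplets look drug-rich? It would have to be excited by one of the drug lasers. The HaloTag coumarin absorbs in the near ultraviolet and violet, with negligible absorption at 488 nm and effectively none at 561 nm. Only one laser is on at a time, so its emission tail will not be present during drug imaging. The two drugs are in separate wells and cannot contaminate each other's signal, and the vehicle wells show whatever the labelled droplets contribute to each channel. Crosstalk will therefore not change the comparison.

For acquisition, the FLTX1 settings suit its NBD fluorophore. NBD tends to brighten in less polar surroundings, so I will report its ratio as fluorescence enrichment. Mitoxantrone emits mainly near 685 nm, so 590–630 nm will collect very little of it. I will move that window to about 660–720 nm, so that a ratio near 1 reflects evenly spread drug measured well above background.

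I will subtract the matching vehicle values inside and outside, calculate ratios per droplet, and average within each of the three preparations. The images should show bright FLTX1 droplets against dimmer solution, and a flat mitoxantrone signal across droplet boundaries.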